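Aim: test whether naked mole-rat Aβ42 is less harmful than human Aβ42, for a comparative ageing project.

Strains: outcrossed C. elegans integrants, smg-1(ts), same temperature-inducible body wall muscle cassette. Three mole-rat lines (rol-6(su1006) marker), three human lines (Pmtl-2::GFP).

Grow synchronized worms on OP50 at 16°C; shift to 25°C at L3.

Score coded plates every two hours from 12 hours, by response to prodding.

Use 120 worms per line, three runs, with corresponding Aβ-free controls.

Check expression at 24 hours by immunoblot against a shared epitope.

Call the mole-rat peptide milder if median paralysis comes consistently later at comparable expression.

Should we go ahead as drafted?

The shift to 25°C induces expression, but it also speeds development and stresses protein folding. All lines share that shift, the smg-1 background and the cassette, so these should not favour either peptide by themselves. OP50 and repeated prodding are likewise common to both groups.

The markers are not shared. What does rol-6(su1006) do besides identify transgenic animals? It encodes an altered cuticle collagen that twists the body, along with the attached body wall muscles, and makes the worm roll. Those are the muscles in which Aβ acts, and movement is the readout. A weakening roller may fail the prodding test at a different time from an equally damaged worm that crawls normally. Intestinal GFP from Pmtl-2 has no comparable mechanical effect.

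Every mole-rat line rolls and no human line does, so any marker effect would be read as a peptide effect. Its size and direction are uncertain, and it could either create a difference or hide one. Rolling also tells the scorer which group is on the plate, defeating the coding.

Would the corresponding Aβ-free controls rescue this? They show whether either marker causes paralysis alone. But if they keep moving throughout the assay, as expected, they cannot show whether rolling changes the onset of paralysis once Aβ is damaging the muscle. There would be no difference in medians to subtract.

Three integrants per peptide and outcrossing guard against insertion effects and background mutations, yet the marker follows the peptide through every line and run. The immunoblot addresses unequal expression, and its shared epitope avoids a recognition bias, but equal protein levels do not make the two kinds of movement comparable.

You should not run this as drafted. Remake the three mole-rat lines with Pmtl-2::GFP, using the same injection mix proportions, background and outcrossing as for the human lines, and then follow the rest of the protocol. That will take weeks, but consistently later paralysis at comparable expression would then support a milder peptide in this model.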